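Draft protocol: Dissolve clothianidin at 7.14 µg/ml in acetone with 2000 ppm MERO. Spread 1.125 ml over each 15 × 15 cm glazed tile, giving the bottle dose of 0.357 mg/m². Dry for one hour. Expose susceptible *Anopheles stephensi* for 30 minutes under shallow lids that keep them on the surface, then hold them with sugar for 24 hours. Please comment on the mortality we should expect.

Comments: Mosquitoes dodging the treated area would be the obvious concern, but the shallow lids prevent it.

The draft does assume that equal coverage gives equal effect in different equipment. Arithmetic guarantees only how much is present, and a mixture may act quite differently once its support changes.

For bottles and tiles, the assumption roughly holds with plain acetone solutions. Insecticides that need MERO show an unexplained shortfall on tiles of about 10- to 200-fold. Your generous MERO level puts clothianidin towards the milder end, yet you should still expect only around a tenth to die. That estimate is rough, but a good colony would appear resistant. Replace the single dose as follows.

1. Confirm that 2000 ppm MERO alone is tolerated, then fix that level. On tiles, dropping to 800 ppm can weaken clothianidin some fortyfold.
2. Prepare eight fivefold-spaced concentrations in this diluent, starting at 10 mg/ml, to cover 500 to about 0.006 mg/m².
3. Look for the LC50 near 1 mg/m², add doses around it, and check that independent batches plateau near 100% mortality.
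4. Take twice the LC99.9 as the provisional test dose, dividing by 50 to get the coating concentration in mg/ml.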